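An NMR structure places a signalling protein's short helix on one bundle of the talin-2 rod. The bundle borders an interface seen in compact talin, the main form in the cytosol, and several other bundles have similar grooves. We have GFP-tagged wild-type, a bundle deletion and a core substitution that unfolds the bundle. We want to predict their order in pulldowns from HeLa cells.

Begin with what the beads collect. At free partner concentration P, well below saturation, site i has an occupancy of about P × aᵢ/Kᵢ, where aᵢ is its accessible fraction and Kᵢ its dissociation constant. Partner per captured bait thus follows S = Σ(aᵢ/Kᵢ).

Suppose, for illustration, that n sites share one affinity and one accessibility, a. Wild-type gives na/K. Destroying one bundle while raising the others' accessibility to b gives (n − 1)b/K. The mutant recovers more whenever b/a exceeds n/(n − 1). Even with only two sites, anything beyond a doubling of accessibility suffices. Predicting a loss by counting sites silently assumes b = a.

Here a is probably small and both mutations adjoin a closing contact, so favour both mutants exceeding wild-type. The algebra fixes neither their mutual order nor a fold change.

Measure recovery per bait in three or more experiments, with GFP alone as background. Check that other bundles bind as fragments and that mutating the helix abolishes any gain. Opening remains a hypothesis until you test an independent activating mutation with and without the deletion.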